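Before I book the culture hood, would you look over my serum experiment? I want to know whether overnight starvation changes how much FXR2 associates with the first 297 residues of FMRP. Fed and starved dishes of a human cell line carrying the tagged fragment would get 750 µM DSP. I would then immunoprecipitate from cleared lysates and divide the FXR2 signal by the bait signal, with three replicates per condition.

Your comparison is sensible, but the DSP needs to come down to about 10 µM. At 0.5–1 mM, most of this fragment from a cultured human line sediments with the debris. Dividing by recovered bait does not repair that, because the ratio still describes only the minority that stayed soluble. The lower dose largely preserves solubility and supports recovery of known partners, although its advantage over omitting DSP is unsettled.

Wash fed and starved cells alike, and incubate them with 10 µM DSP in PBS for half an hour at room temperature. Follow with a 15-minute quench in 20 mM Tris, pH 7.5. Harvest into ice-cold 25 mM Tris-HCl, pH 7.4, with 150 mM NaCl, 1 mM EDTA, 1% NP-40, 5% glycerol and protease inhibitors. Clear the lysates, capture the tag, wash, and run the eluates under reducing conditions.

Book the hood, replace 750 µM with 10 µM for all six samples, and calculate FXR2 per unit of bait as you intended.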